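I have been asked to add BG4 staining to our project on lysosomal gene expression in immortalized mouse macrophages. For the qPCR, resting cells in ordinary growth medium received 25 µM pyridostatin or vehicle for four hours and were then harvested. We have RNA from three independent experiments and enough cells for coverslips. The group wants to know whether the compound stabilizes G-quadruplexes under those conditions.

My first thought is to repeat the qPCR treatments on coverslips. Is there any reason that would mislead me?

There would be if the protocol activated the macrophages with lipopolysaccharide (LPS). Given before or together with pyridostatin, LPS can erase the rise in BG4 signal, so a working compound looks inactive. In that case I would need a separate, unstimulated pair of samples to demonstrate stabilization.

These cells, however, stay at rest in growth medium until harvest. The existing design already compares the ligand alone with vehicle, so I can copy it as it stands.

I will treat for four hours at 25 µM, fix and stain both groups together, and image them with identical settings. After measuring BG4 intensity in each nucleus, I will divide the treated mean by the vehicle mean within each of three independent experiments. Ratios consistently above one will support stabilization. Whether that explains any change in the lysosomal transcripts is a separate question. I can seed the coverslips today.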